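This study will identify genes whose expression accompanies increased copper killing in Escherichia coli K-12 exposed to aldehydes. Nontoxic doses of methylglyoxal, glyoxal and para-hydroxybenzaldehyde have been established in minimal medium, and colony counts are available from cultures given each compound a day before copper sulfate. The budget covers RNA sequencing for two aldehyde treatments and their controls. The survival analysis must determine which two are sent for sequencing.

The natural first step is to rank the existing counts and sequence the two compounds leaving the fewest survivors. That ranking describes pretreatment only, and timing can reverse an effect. In Mycobacterium tuberculosis, para-hydroxybenzaldehyde sensitizes when it precedes copper by 24 hours, while methylglyoxal sensitizes when it accompanies copper. Each appears protective on the other schedule. Because that protection is unquantified and concerns another species, we will determine the directions in E. coli before selecting samples.

1. Every compound will be retested with pretreatment and simultaneous addition in parallel, over a copper series.
2. Each schedule will have untreated and single-agent controls matched for time in medium. Plating will span undiluted to 10⁻⁶.
3. At each dose, we will calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Counts below detection will enter as bounds.
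4. A compound and schedule will qualify together if I is negative across independent experiments, aldehyde alone leaves counts unchanged, and copper-only survivors are countable.

Sequencing cultures will follow the qualifying schedules exactly. Harmonizing them for convenience could yield expression profiles of protected cells labeled as sensitized.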